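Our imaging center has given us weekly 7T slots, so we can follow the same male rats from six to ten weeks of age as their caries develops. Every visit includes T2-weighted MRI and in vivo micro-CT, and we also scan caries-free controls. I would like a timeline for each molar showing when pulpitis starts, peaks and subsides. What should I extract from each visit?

Most people would date onset from the first bright horn and then plot peak intensity. That would place onset at the first visit even in controls, because healthy horns are routinely bright. The curve would then stay roughly flat as inflammation advanced and drop at exposure, making the worst stage look like recovery.

Build your timeline from changes in pattern. At each visit, stage the lesion by micro-CT and compare adjacent MRI slices with sound teeth of that age. Label brightness restricted to the horn as indistinguishable from normal. Record when it first extends further into the coronal pulp, suggesting spreading inflammation, and when a dark zone first borders an exposure, suggesting severe inflammation.

To document darkening, divide the maximum in a small pulp region beneath the lesion by the same slice's deep masseter maximum. Add T2 maps to verify that muscle stays stable.

These readings have little formal validation, so test them on reserved controls and terminal histology. Dating true onset requires tissue from animals collected earlier.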